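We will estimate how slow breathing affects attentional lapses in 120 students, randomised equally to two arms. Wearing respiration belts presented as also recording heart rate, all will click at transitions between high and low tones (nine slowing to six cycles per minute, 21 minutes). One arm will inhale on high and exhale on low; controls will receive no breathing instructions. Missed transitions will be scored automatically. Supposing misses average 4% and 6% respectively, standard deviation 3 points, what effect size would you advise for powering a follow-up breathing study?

Your estimate is d = 0.67, and I would power a similar follow-up for about d = 0.5. That requires 64 students per arm for 80% power at a two-sided alpha of 0.05.

The estimate is the 2-point difference divided by the 3-point standard deviation. With 60 per arm, its 95% confidence interval is roughly 0.3 to 1.0. Powering for 0.67 itself would take about 37 per arm, but leaves no margin if this sample happened to be favourable.

If controls fell into breathing with the tones, the difference would understate the effect. That would require many of them to drop from a usual 12 to 18 breaths per minute to between six and nine, and stay there unprompted. Such slow breathing generally takes deliberate effort, and describing the belts as also recording heart rate draws attention away from breathing. A few might drift into step, as the belt traces would reveal, but too few to justify adjusting the effect size upwards.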